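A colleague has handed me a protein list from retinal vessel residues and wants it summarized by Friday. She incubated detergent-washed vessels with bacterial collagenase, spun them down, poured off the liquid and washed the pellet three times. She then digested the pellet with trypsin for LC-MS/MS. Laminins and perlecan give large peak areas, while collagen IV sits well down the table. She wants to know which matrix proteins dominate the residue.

Weak collagen IV would worry me in a whole digest, where it normally ranks high, probably because its collagenase-resistant NC1 domains yield strong tryptic peptides. But she poured off the supernatant and washed the pellet, so the released domains left along with the helical fragments. A low rank is unsurprising here.

I will go ahead with the usual summary, dropping cellular contaminants and calculating 100 × each protein's area / total matrix area. I will report that laminins and perlecan dominate the signal, and label the table as describing the washed residue.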